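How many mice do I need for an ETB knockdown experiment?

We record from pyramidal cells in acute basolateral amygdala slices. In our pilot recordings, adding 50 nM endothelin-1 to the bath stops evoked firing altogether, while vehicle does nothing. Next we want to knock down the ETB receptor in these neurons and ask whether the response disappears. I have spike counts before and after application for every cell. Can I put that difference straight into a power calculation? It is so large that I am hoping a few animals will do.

Acute slices contain blood vessels that can still contract, and endothelin-1 constricts them. In the amygdala, concentrations from 1 nM upward destabilize recordings and wipe out spikes, so your pilot difference cannot be treated as a neuronal effect size. Using it could leave you badly underpowered, and the artifact could persist after neuronal knockdown. Vehicle constricts nothing, so that control cannot clear it.

Redo the pilot at 200 pM, which is 100 µL of 100 nM peptide per 50 mL of bath. Watch a large vessel near the pipette, and reduce the dose if it narrows or the tissue drifts. This check matters because the ceiling rests on sparse observations. Require series resistance to stay within 15% of baseline for 30 minutes, and run vehicle on the same schedule. Expect only a partial drop in firing.

Now calculate each mouse's mean response. A first approximation for 80% power at a two-sided 5% level is 16 × (SD/difference)² mice per group. Use the between-mouse SD, and take the difference to be the portion of the low-dose response you expect knockdown to remove.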